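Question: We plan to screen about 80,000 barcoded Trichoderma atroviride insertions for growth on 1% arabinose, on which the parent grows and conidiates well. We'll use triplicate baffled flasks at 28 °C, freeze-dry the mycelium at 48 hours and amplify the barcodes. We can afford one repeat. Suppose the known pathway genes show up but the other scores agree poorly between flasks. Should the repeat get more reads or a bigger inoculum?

Best answer: Before buying either, consider that this design was made for cells that part company after dividing. Constant remixing lets each genotype's count reflect the average performance of many individuals. In anything that grows by extending and joining up, a few fortunate founders may instead take a large share of the sample.

Your founders are germlings, and your sample is their tangled mycelium. That is the probable, though unproven, reason why replicate correlations in this format sit near 0.1. Strong pathway defects can still show through, tempting you to trust a list that is otherwise largely chance. More reads or spores might help, but neither is a tested cure.

Spend the repeat on agar plates and harvest the new conidia, for which you can plan on about 0.6. That figure rests on thin evidence, and timing and reference preparation may contribute to it.

Split freshly collected conidia into a starting reference and inocula for minimal agar with 1% arabinose or 1% glucose. Incubate for about 84 hours at 28 °C and mix each replicate's harvest thoroughly. Scores will now reflect sporulation too, which the glucose plates control for. Require fitness below −1.5 and a t-like statistic below −3 against both the reference and glucose.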